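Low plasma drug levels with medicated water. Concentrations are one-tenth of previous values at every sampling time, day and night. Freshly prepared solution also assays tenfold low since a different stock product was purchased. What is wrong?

The new stock most likely supplies one-tenth as much active drug as your recipe assumes. Fresh solution is already low by the same factor as plasma, which puts the fault in preparation, before the animals drink anything.

Check these in order:

1. The product's strength or units probably differ. Compare the old and new labels for 10 versus 100 mg/mL, a 10% premix versus pure powder, or a misread percentage (1% is 10 mg/mL). Recalculate from active content, since a salt difference alone rarely explains tenfold.
2. The new form may not dissolve, as when a free base replaces a soluble salt or a suspension replaces a solution. Look for haze, sediment or a filtration step that removes drug, and switch to the soluble form if so.
3. The lot may be weak or mislabeled, in which case ask the supplier to replace it.

If the labels don't settle it, assay the new stock fully dissolved in a suitable solvent, alongside old stock or a reference standard. Full labeled strength points to dilution or solubility, while a low result implicates the product. Going back to the original is the simplest fallback.

Assay the corrected water before dosing, and check that extra stock won't bring too much solvent or spoil the taste. Recheck plasma at steady state, and flag all animals treated since the switch as underdosed.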